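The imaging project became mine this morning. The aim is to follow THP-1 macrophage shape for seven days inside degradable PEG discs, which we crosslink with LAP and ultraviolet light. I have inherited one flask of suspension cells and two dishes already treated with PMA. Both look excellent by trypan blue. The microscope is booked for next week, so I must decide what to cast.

The dishes look like a shortcut, but I will use the suspension flask. Trypan blue only tells me how cells are doing before casting. Already differentiated THP-1 cells may die after a radical cure that leaves monocytes healthy.

I will cast the monocytes first, then incubate the discs in 200 nM PMA for 72 hours and wash it out. Since experience varies among laboratories, I will reserve discs for live/dead counts on days 1, 3, and 7, and confirm CD11b and CD68 before calling anything I image a macrophage.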